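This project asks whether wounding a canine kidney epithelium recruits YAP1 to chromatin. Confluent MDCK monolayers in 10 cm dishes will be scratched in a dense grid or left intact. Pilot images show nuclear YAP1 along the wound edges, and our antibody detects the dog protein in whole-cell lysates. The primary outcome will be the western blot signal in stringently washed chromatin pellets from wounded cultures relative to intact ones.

Standard fractionation, verified by imaging, would suffice for nuclear localization. Stringent washing, however, can strip YAP1 from chromatin and conceal recruitment even when histones are retained. Cells will therefore be reversibly crosslinked before lysis.

1. Rinsed dishes will receive 6 mL of fresh 1 mM dithiobis(succinimidyl propionate), or DSP, in PBS for 30 minutes at room temperature.
2. We will quench for 15 minutes with 180 µL of 1 M Tris pH 8.0, then rinse.
3. Lysis will use nonreducing detergent buffer with 6 M guanidine hydrochloride to dissolve background protein.
4. Pellets collected at 15,000 × g for 10 minutes will receive five PBS rinses.
5. Sonication in LDS buffer with DTT and 10 minutes at 70°C will release the proteins.

We will load equal cell equivalents, verify H3 recovery and actin depletion, and report wounded-to-intact YAP1 ratios. Pellet signal alone will not be treated as proof of binding.

Support comes mainly from qualitative human-cell blots, and washout differs among laboratories. Each replicate will therefore include DSP-free dishes and matched immunofluorescence.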